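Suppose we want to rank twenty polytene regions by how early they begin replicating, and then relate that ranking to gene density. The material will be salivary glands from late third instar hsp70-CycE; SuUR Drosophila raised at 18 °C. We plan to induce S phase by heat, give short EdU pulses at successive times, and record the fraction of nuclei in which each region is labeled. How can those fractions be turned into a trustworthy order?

A hasty ranking would treat time since heat shock as time spent in S phase, and so could merge regions that really start at different moments. The error follows from how each fraction arises.

Let a nucleus enter S phase at time e, and let a region start replicating after a further delay d. That region first becomes able to incorporate EdU at e + d. Across nuclei, its onset curve is therefore the distribution of entry times, shifted by d. Two regions are easy to separate when their delays differ by much compared with the spread in entry. When entry is widely spread, their curves rise slowly and overlap, and early regions may finish in some nuclei before starting in others.

The main task is thus to compress entry. In these glands, a conventional 37 °C shock leaves entry scattered, with full labeling only after about two to three hours. A 35 °C pulse gives the first groups at 70 minutes and full labeling at 90, which suggests a spread near 20 minutes.

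1. Collect larvae shortly before pupation, so that few nuclei are already replicating.
2. Pulse them at 35 °C for 30 minutes and move them to room temperature.
3. Dissect batches 70 and 90 minutes after the pulse ends.
4. Label for 7–10 minutes in 4 µM EdU and fix without delay.
5. Confirm that labeling is complete at 90 minutes, while stage-matched unshocked glands remain incompletely labeled.
6. Sort nuclei by replication pattern, because even this synchrony is partial.
7. Calculate each region's labeled fraction within each pattern class. Rank first those that label in the earliest class, and tie those you cannot separate.

Do not extend the series beyond about three hours, when induced nuclei can no longer be identified. Use the early ranking from the 35 °C material for the comparison with gene density.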